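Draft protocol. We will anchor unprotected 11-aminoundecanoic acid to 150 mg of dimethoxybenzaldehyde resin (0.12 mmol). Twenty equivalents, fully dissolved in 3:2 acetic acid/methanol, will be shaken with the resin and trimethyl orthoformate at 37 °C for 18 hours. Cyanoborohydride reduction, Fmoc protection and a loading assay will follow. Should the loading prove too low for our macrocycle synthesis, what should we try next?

Comments. Solubility is the usual complaint about this amino acid, but the draft has it fully dissolved. Less obvious is that water is removed by a second chemical reaction in the same tube. An additive reactive enough to destroy a by-product may also attack the starting materials. Here orthoformate might consume amine or mask the aldehyde as an acetal, lowering the loading and leading you to abandon a usable resin.

On indole aldehyde resin, unprotected ω-amino acids load directly from this solvent, and a large excess of 3 Å molecular sieves gives about three times the loading that orthoformate does, despite the acid. The reason is unsettled and your aldehyde is different, so treat this as a suspicion to test.

1. Set up two 150 mg portions of resin, and run one as drafted.
2. For the other, dissolve the amino acid in 7.5 mL of glacial acetic acid. Add it to the resin and 5 g of sieve beads in 5 mL of anhydrous methanol, omitting orthoformate.
3. Shake at 37 °C for 18 hours, then decant the resin suspension from the sieves.
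4. Reduce each portion with 30 equivalents of NaBH3CN for 18 hours at room temperature. Vent in a hood for hydrogen and possible HCN, and collect the liquids as cyanide waste.
5. Wash away all dust, protect with Fmoc, assay dried samples, and adopt whichever drying agent gives the higher loading.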